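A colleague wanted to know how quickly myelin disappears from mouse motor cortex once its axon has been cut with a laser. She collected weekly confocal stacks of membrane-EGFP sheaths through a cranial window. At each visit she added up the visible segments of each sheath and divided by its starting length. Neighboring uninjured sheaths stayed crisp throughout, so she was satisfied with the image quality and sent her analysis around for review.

Repeat the time course with two-photon excitation, set to reveal faint membrane on sheaths that have lost their axons. Such sheaths can thin into dim strands between bright segments, and confocal may show those strands as empty space. Her sums therefore probably exaggerate myelin loss. Crisp neighbors and baseline division offer no protection, because only affected sheaths develop this dimming. She should include the strands, deducting only retracted ends and signal-free gaps over about 1.5 µm. Her existing lengths are likely lower bounds. The evidence is qualitative, so same-session imaging in both modes would be a useful check.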